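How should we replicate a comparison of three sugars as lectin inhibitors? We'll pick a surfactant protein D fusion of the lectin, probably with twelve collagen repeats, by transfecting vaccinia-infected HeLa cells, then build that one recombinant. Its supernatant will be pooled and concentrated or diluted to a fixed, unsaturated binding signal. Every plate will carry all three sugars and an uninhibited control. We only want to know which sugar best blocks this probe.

Plate-to-plate drift needn't trouble you, because the sugars always share a plate.

Committing to a design before changing its production route can cost yield. In particular, a collagen-containing screen winner can be poorly expressed from the viral genome, for reasons unknown, and be outdone by a collagen-free fusion with a linker. If you wanted the most productive recombinant, you would need to build and compare both.

Your probe may suffer that loss too, but every sugar meets the same pool at the same working activity. A low yield changes how much medium you use, and cannot reorder the inhibitors. Build the one recombinant as planned. Run full inhibition curves on three separate days with fresh sugar dilutions, normalise to each plate's control, and compare half-maximal inhibitory concentrations, treating days as replicates.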